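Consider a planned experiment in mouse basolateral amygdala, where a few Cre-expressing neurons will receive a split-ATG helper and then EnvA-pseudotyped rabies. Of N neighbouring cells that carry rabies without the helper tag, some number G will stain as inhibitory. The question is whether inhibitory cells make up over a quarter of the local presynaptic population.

The ratio G/N assumes that all labelling began in starters. Yet in mouse dorsal hippocampus, up to about 20 local cells are labelled without Cre, with no clear tag. That figure may not transfer to amygdala, so measure it in a few no-Cre mice, matching lots, doses and survival time. Call their highest local count B.

At worst, all B cells are inhibitory, inflating both G and N. Removing them gives (G − B)/(N − B), a cautious check only. Accept the claim if G exceeds B and this ratio exceeds one quarter.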